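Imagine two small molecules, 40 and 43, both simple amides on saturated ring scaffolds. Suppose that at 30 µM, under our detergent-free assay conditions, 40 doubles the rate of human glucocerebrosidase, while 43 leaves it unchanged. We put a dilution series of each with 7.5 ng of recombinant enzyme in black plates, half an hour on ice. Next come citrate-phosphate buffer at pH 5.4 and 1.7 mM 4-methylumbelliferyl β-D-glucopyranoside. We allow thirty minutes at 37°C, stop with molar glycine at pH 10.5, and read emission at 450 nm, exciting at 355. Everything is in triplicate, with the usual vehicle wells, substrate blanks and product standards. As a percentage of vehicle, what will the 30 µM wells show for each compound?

The signal comes from 4-methylumbelliferone released during the thirty minutes at 37°C. Glycine at pH 10.5 stops the enzyme and converts the product to its strongly fluorescent anion. Blank-corrected fluorescence therefore follows the enzyme's rate, provided the compounds add no signal and the reaction remains approximately linear.

A compound that fluoresced, or cleaved the substrate itself, could imitate activation, and substrate-only blanks would miss it. To distort the result seriously, it would have to supply a sizeable fraction of the vehicle wells' enzymatic signal. Simple amides on saturated rings lack the conjugation needed to absorb at 355 nm, so neither fluorescence nor inner filtering is credible. They also have no plausible means of hydrolysing a glycoside at 30 µM and pH 5.4. A bright impurity is conceivable, but nothing here suggests one.

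Substrate depletion could compress a true doubling. However, 7.5 ng of enzyme is roughly 0.12 pmol, and even at an illustrative ten turnovers per second it would release only about 2 nmol in thirty minutes. A reaction of 50 to 100 µL contains 85 to 170 nmol of substrate, so the doubled rate would consume only a few percent. Glucocerebrosidase is generally slower without detergent, which makes depletion less likely still. The stated effects already apply to these detergent-free conditions, so they need no further adjustment.

After subtraction of the substrate blank, the 30 µM wells should read about 200% of vehicle for compound 40 and about 100% of vehicle for compound 43.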